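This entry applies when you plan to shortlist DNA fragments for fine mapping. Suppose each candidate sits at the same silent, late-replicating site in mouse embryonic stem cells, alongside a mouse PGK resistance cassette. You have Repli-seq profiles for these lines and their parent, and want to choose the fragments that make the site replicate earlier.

1. Profile two independent cassette-only clones against the parent first, because mouse PGK alone can advance timing and make inert fragments look active.
2. If they shift beyond replicate variation, try excision or a promoter swap, then retest. Human PGK causes no detectable advance upstream of Ptn, where mouse PGK does, though other sites may differ.
3. Keep replacement cassettes short and terminated, because human PGK driving a long gene can also advance timing.
4. Once the control shows no shift, shortlist only fragments that replicate earlier than it.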